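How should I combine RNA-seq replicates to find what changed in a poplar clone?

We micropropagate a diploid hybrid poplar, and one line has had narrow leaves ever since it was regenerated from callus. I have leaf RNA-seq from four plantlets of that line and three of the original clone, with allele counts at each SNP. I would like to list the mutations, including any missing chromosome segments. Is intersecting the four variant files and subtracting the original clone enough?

Best answer: Use the intersection for point markers only. Plantlets of one line can carry different deletions or different mixtures of cell lineages. If one of your four happens to be intact, the intersection discards a deletion even when most of the line has it. Pooling also hides it, because the intact plantlet supplies the missing allele.

Take sites that are heterozygous in all three parental samples, with depth above 10 and more than five reads per allele. Plot allele fractions along the chromosomes for each plantlet separately. Look for neighboring genes that move together toward 0 or 1, even in short runs. Accept partial shifts: in a diploid, a deletion in a proportion f of cells leaves the affected allele at roughly (1−f)/(2−f). Judge noise by comparing the parental samples with each other.

Keep regions found in just one plantlet. Sequence a couple of sites in each from genomic DNA to exclude allele-specific expression, and check copy number by digital PCR. Then genotype dozens of plantlets, sampling roots, stems and leaves alongside parental controls, to learn how widespread each deletion is.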